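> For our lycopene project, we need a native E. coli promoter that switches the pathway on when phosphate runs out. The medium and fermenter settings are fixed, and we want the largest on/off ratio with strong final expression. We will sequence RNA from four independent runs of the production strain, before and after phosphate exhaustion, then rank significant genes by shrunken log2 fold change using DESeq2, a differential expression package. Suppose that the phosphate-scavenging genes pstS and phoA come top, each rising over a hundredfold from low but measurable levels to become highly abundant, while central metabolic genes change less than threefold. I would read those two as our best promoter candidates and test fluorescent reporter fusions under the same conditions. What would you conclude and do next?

The screen measures transcript abundance, while the project needs promoter activity, so the question is whether the two could diverge enough to mislead.

Phosphate exhaustion slows growth and shrinks the RNA pool, which can make an unchanged transcript appear induced. However, a normalization shift would affect all genes alike and could not separate these two from central metabolism by more than thirtyfold. A ratio inflated by a nearly empty denominator does not fit either, since the starting levels are measurable, the estimates are shrunken across four runs, and the final abundance is high.

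Greater RNA stability could contribute to the rise and might not travel with a cloned promoter. From established E. coli biology, though, both genes are directly activated by PhoB under phosphate limitation. Stability might reorder the pair, but it is very unlikely to explain their induction, and the planned fusions test how much of the response transfers.

The fusions have effects of their own. Each adds PhoB binding sites, which at high copy number could compete for the regulator, but a promoter driving the pathway would do the same, so this belongs to ordinary construct testing. Fluorescent proteins need oxygen to mature and accumulate when growth stops diluting them, while lycopene absorbs blue and green light. These effects could alter the apparent ratio, but with the same reporter, host and conditions they should act similarly on both candidates and are unlikely to hide so large a switch.

Finally, the trigger removes a nutrient needed for nucleotides and lycopene's phosphorylated precursors. That could limit yield, but it applies to every promoter answering this brief, and the process is fixed. The abundant transcripts were also measured in the production strain under that very starvation.

None of these objections overturns the proposed reading. It is very likely that pstS and phoA supply the best candidates from this screen, although which is better remains open. The next step is to build and test the two fusions as planned, choosing on the on/off ratio and final expression.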